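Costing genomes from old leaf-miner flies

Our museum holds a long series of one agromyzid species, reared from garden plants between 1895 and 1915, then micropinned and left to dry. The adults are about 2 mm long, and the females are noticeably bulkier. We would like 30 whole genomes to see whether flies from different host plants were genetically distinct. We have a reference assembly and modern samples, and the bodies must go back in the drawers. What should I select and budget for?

Best answer: Favor males from every host plant, and expect the bulkier females to need most of the repeat sequencing.

Choosing the biggest bodies assumes that starting tissue is the limit. At this scale, preservation looks more important. A Drosophila male weighing 1 mg can yield a good genome after a century or two, whereas the heavier females seem more prone to poor libraries, perhaps because they stay moist and decompose for longer. Experience differs between labs, and size has not been disentangled from sex, so treat this as a forecast to test in your species.

Calculate the contingency as weak libraries = females × (1/3 to 1/2) + males × 1/10. If you can get 18 males and 12 females, allow for six to eight, four to six of them female. The direction is more dependable than those fractions.

For extraction, give each intact insect two hours in lysis buffer plus proteinase K at 56°C, with no agitation. Fragments should be near 50 bp, making paired 50 bp reads adequate.

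Buy a little sequencing first, and let insert length, the proportion mapped and duplication reshape the budget. This is also your chance to compare the sexes on autosomal quality within each rearing series, where age and handling match. If your assembly identifies a differentiated X, verify sex by its depth relative to autosomes, about 0.5 in males and 1 in females.

Once full data arrive, mark genomes that miss either 10× depth or 80% breadth. Add reads where the library still has unseen molecules. For those that remain poor, keep only the commonest base per site and score a single allele.

Finally, compare the A/T share of singletons with that in your modern samples. An excess points to deamination, so drop those variants wherever rare alleles affect the answer.

Do not extend this ranking to detached legs, much larger insects, or frozen, ethanol-stored or quickly dried specimens.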